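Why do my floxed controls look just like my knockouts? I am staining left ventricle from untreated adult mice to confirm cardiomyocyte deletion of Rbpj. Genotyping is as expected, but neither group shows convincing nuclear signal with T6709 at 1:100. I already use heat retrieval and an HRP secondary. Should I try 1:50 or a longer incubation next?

**Best answer:** Switch to an antibody against total RBPJ, such as Cell Signaling's D10A4, also sold as anti-RBPSUH, starting at 1:300. T6709 appears to see the protein in its Notch-activated state. Untreated adult ventricle has RBPJ but little Notch activity, so even 1:50 will probably leave it blank. With the replacement, look for positive cardiomyocyte nuclei in controls and negative ones beside positive non-myocytes in knockouts. People have had mixed results with these clones, so test both on one control block before committing your remaining slides.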